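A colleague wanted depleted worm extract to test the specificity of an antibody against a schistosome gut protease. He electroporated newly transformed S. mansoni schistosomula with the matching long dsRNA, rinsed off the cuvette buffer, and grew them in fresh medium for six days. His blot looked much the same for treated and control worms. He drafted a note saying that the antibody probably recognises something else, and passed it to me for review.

The antibody cannot be judged yet, because rinsing removed the main source of silencing. These larvae need continued exposure, probably so that they can ingest the dsRNA. Expect pulsing and rinsing to remove at most about 15% of a gut transcript and half of a tegument transcript. Soaking usually removes over three quarters of either.

Repeat without electroporation, keeping 30 µg/ml dsRNA in the culture for six days. Findings vary among laboratories, so verify knockdown by qPCR against an irrelevant-dsRNA control before interpreting another blot.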